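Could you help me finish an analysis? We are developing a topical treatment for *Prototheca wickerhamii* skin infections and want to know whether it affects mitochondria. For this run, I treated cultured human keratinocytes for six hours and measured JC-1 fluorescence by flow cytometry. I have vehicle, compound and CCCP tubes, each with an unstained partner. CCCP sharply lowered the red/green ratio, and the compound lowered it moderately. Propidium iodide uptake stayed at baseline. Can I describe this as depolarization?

Yes, the conventional reading applies. JC-1 becomes uninterpretable when an uncoupler fails to lower the ratio, as can happen when *P. wickerhamii* itself is stained. Your tubes contain human keratinocytes, and CCCP moved their signal the expected way. The organism your treatment is meant for has no bearing on how these cells handle the dye.

I would finish as follows.

1. Apply the same single-cell gates throughout, and subtract each unstained partner's signal from the corresponding red and green values.
2. Divide corrected red by corrected green. Then divide each ratio by the vehicle ratio from the same replicate.
3. Plot those fold changes with their spread across independent cultures, placing CCCP beside the compound. Look over the separate channels as you normally would.
4. Present the propidium iodide result alongside them, because it argues against leaky cells as the explanation.

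You can then write, "The compound lowered the JC-1 red/green ratio in keratinocytes, consistent with mitochondrial depolarization." Give the dose and exposure time with that statement.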